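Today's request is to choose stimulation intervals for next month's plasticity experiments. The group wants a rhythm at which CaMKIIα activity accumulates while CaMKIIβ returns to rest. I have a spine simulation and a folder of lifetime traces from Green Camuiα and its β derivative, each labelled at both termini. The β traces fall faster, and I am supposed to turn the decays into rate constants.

Any interval I pick will rest on the gap between those decays. Taking each rate as the reciprocal of its time constant is easy, but it assumes both sensors behave like native holoenzymes. The double tagging that spares α seems to impair β assembly. Without neighbours to phosphorylate it, a subunit should shut off early. Losing autophosphorylation speeds α decay roughly tenfold, so an assembly defect could create my entire selective window.

Before fixing parameters, I will request fluorescence size-exclusion profiles of both sensors from cleared HEK293 lysates on Superose 6, each beside a singly tagged version of its isoform. I need the fraction eluting late, plus a denaturing gel to exclude breakdown. If β runs small, we should rework the tags or add untagged subunits, confirm assembly, and record fresh traces with calibrated amplitudes for me to fit.

Lysate cannot tell me how much native subunits help in spines. Meanwhile, I will vary β's rate from its apparent value to α's and beyond, and mark every proposed interval as provisional pending assembly checks.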